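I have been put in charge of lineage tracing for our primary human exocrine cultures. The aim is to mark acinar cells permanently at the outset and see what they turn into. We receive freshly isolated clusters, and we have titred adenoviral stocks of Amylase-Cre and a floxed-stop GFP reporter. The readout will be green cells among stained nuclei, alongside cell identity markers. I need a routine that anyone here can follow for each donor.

What has to happen for a cell to turn green? It must receive both vectors and still have an active amylase promoter. Simply leaving virus on for longer at 37°C sets these needs against each other, because warm acinar cells quickly become duct-like. At 4°C they hold their identity and can still be transduced. They probably collect vector while chilled, then make Cre on warming. So the exposure must be both cold and long, as a few cold hours are unreliable.

This will be my routine.

1. On isolation day, I wash the clusters twice with PBS, allowing five minutes for settling. They can stay intact.
2. I take them up in chilled Advanced RPMI with antibiotics and no serum.
3. I add each vector at a multiplicity of 100, calculating its volume as 100 × cell number ÷ infectious titre.
4. I leave them overnight at 4°C. An ordinary refrigerator at 4–8°C will do.
5. I wash off free virus and add medium with 5% fetal bovine serum, about 10 mL per 100 µL of settled cells.
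6. I move them to 37°C and feed on alternate days, using non-adherent dishes for suspension.
7. I score after about five warm days, since chilled cells make almost no GFP.

I can hope for close to 30% labelling in directly plated cells, but must confirm that in suspension. Because the supporting evidence is thin, I'll split one donor's cells between cold and warm overnight exposure. Constitutive GFP adenovirus will separate failed delivery from a silent promoter, and reporter alone will reveal leakiness. Specificity staining must come early, as amylase still declines after warming.

If we are delayed, cells can wait cold in serum-containing medium for a week with somewhat lower labelling, though necrosis appears past ten days. Several cold days also harm stray islets and can raise NGN3, so endocrine experiments need equally chilled controls. I won't substitute lentivirus, which fails in the cold.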